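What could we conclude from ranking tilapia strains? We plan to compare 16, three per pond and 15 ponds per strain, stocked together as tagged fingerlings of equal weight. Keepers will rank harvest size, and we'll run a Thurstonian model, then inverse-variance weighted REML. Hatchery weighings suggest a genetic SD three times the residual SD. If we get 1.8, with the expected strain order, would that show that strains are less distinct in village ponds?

Best answer. Unequal feeding between ponds is no great concern, because each ranking compares fish sharing the same water.

I would look instead at how your uncertainty grows towards the ends of the scale. Ranks convey distance through reversals, which entries far from the pack seldom experience. Their estimates become very uncertain, and weighting by precision then acts like clipping both ends off the distribution.

Your fastest and slowest growers may be clipped in this way. You could get the right order and a reduced SD, and blame village conditions for something the analysis did.

In crop rankings, this two-stage method tends to underestimate genetic SD once it reaches about twice residual SD. Around 30 replicates generally suffice below that, and over 100 may be needed above. Those numbers aren't established for your ponds, but 15 is suspect. Simulate your layout with true ratios of two, three and four, convert to ranks and refit, counting failed fits too. Don't simulate only at 1.8, which could be falsely reassuring. If a true three often returns something near 1.8, add ponds or confine your conclusions to the strain order.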